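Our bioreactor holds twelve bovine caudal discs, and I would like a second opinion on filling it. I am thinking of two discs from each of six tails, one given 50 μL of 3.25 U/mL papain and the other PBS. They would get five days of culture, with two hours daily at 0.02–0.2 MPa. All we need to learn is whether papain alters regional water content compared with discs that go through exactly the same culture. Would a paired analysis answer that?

It would, and the way you have framed the question is what settles it. Extra care is needed when someone wants to say that papain leaves tissue drier than it was in the fresh tail. The outer annulus of PBS discs can take on water during culture, so treated tissue may read lower without having dropped below its starting level. This is not consistent across labs, and anyone making that claim should check with uncultured discs from the same animals.

You are asking how two identically cultured groups differ. Whatever the PBS discs do in the bioreactor, swelling included, is exactly the baseline you want.

Randomize the injection within each pair, wash the discs alike and harvest them all after overnight recovery. Cut about 50 mg each of outer annulus, inner annulus and nucleus, weigh promptly, and lyophilize to constant mass. Express the mass lost as a percentage of wet mass. Go ahead with your six pairs, and report the paired differences, with intervals adjusted for three regions, as papain's effect relative to cultured PBS controls.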